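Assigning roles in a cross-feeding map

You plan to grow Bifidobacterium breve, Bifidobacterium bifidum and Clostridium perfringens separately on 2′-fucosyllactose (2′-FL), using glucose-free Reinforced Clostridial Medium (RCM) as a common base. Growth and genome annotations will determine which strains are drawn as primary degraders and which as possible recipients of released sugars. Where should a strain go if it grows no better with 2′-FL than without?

Do not assign it yet. C. perfringens strains that use little 2′-FL in RCM consume it in yeast-Casitone medium (YC), for reasons still unidentified. An RCM map can therefore show a degrader as dependent on its neighbours. This effect has not been established for bifidobacteria, but a second medium lets you check.

1. Prepare YC by leaving the fatty acids and usual sugars out of YCFA.

2. Grow each apparent non-user for 48 h with and without 1% (about 20 mM) 2′-FL. Incubate uninoculated medium and a known user too.

3. Measure growth or organic acids, and compare the supernatants with 2′-FL, lactose and fucose standards by thin-layer chromatography.

4. Record use in YC when 2′-FL declines and growth or acids exceed the sugar-free culture. Otherwise write "use not detected" and the conditions. If the known user failed to consume it, repeat the run instead.

5. Note any strain that splits 2′-FL but leaves both lactose and fucose. It might feed others without benefiting itself.

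6. Before taking a negative strain with a GH95 fucosidase gene into more media, check that the gene is intact. Look for both a secretion signal peptide and a fucosyllactose transporter with its binding protein.

7. Concentrate further media on strains with an intact gene and at least one of those features. They are only clues, as some C. perfringens and B. bifidum strains use 2′-FL poorly despite encoding a secreted fucosidase.

8. Accept the pure-culture negative if the enzyme is intracellular and the transporter is absent. Some B. breve strains are like this, and the sugar never reaches their enzyme.

Draw confirmed consumers as primary degraders in the medium tested, and take the accepted negatives into co-culture as candidate recipients.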